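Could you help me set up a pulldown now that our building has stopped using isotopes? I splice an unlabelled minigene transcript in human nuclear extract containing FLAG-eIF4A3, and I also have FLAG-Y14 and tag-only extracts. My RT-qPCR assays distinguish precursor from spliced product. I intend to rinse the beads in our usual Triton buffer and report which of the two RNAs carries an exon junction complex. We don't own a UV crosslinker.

Triton washes can leave eIF4A3 loosely attached to splicing complexes, and qPCR will amplify their RNA whether or not deposition occurred. Divide each reaction, keeping your usual buffer for one portion and including 1% Empigen BB throughout capture and washing for the other.

You won't need a crosslinker. MAGOH–Y14 locks eIF4A3 around RNA firmly enough to withstand Empigen, so Y14 also retrieves spliced product despite binding indirectly. Run both baits, express each RNA as a fraction of input, and subtract the tag-only value. Assign a deposited complex only where enrichment persists in Empigen.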